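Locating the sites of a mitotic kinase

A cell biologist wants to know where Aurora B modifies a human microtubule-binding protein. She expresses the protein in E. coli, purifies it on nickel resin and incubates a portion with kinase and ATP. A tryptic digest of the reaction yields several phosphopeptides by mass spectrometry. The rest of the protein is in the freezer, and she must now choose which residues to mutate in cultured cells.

A phosphopeptide carries no record of when its phosphate was added. E. coli has protein kinases of its own, and a eukaryotic protein with no kinase domain can emerge from it phosphorylated on serine, threonine and tyrosine. Mapping only the finished reaction may therefore credit Aurora B with bacterial sites.

The essential step is to measure untreated protein from the same preparation. Analyse it by mass spectrometry, allowing phosphate on all three residues, and blot it with phospho-antibodies. Examine every band, since even a faster form may be modified. How often this background occurs is unknown. If there is no signal, ordinary controls suffice. Otherwise, proceed as follows.

1. Keep to that batch throughout, because purification conditions, including phosphatase inhibitors, may alter how much phosphate survives.
2. If you pretreat with phosphatase, measure what remains. Lambda phosphatase may remove only part of the signal, and alkaline phosphatases may leave it unchanged. Remove or inhibit the enzyme before adding kinase.
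3. Measure fresh incorporation, preferably with gamma-labelled radioactive ATP, which leaves older phosphate invisible. Include reactions without substrate, without kinase and with inactive kinase.
4. If you use antibodies instead, divide each unsaturated signal by the amount of substrate, then subtract the no-kinase value from the complete-reaction value. Require a reproducible increase that depends on ATP and active kinase.
5. Map treated and untreated samples together, and assign to Aurora B only sites that appear or increase. Regions without peptide coverage remain unknown.
6. Check that mutating those sites reduces new incorporation.

The residues that pass are the ones to test in cells. A site acquired in bacteria need not be used in human cells, even if prediction software favours it.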